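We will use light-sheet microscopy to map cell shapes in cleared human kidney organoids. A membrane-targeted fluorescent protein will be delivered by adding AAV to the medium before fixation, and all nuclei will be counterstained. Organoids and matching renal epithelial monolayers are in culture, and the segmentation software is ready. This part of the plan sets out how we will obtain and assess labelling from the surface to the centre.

Test AAV6 against AAV2 before interpreting any depth profile. AAV6 can label nearly a whole organoid where AAV2 gives faint signal, so a dark interior need not mean restricted access or delayed expression.

Cultures will receive matched cassettes at 100,000 vector genomes per cell and be fixed 72 hours later. We will calculate the labelled fraction at each depth, taking background from untreated organoids. Weak labelling in the monolayers too will implicate the capsid if its rival succeeds there. Since organoid evidence is slight, our own counts will decide the choice.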